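A radiochemist would naturally assume that fluorine-18 labelling with a neutral salt leaves an amino acid ester's handedness intact. Yet part of the product can emerge as the mirror image, probably because the salt flushes base from the cartridge that held the fluoride.

Similarly, hydrochloric acid used to remove a protecting group from a very electron-rich brominated ring can also remove the bromine or substitute chlorine, probably by reversing the bromination. Each step does its job while quietly altering the molecule elsewhere. We ask users to remember this when interpreting digests.

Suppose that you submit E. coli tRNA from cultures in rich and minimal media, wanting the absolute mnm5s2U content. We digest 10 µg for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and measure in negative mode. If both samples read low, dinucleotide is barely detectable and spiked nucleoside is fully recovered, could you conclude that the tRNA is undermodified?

That inference requires a reactive treatment to have just one product, and heavily functionalised molecules often offer it alternatives. With digestion in place of the labelling or acid treatment, any diverted mnm5s2U would be misread as modification that the cells never made.

Prolonged digestion can indeed release some as an unidentified product 154 Da heavier. Neither control excludes it, since it apparently arises as dinucleotide is cleaved, and the spike needs no cleavage. Unlike the chemists, we have no established reagent swap to offer.

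Ask us to extract about m/z 456.1 across the full run, alongside 302.081 and 608.106. We will check isotopes, base fragments and an enzyme-only blank. If the extra forms are negligible, ordinary calibration stands. If they are substantial and uncalibrated, report your value as a lower bound.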